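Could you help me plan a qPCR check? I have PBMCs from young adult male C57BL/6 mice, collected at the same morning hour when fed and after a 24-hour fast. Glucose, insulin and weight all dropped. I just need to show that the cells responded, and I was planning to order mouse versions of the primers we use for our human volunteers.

A copied human panel could tell you that a good fast failed. If yours uses the usual PPARα targets, expect no clear increase in mouse Cpt1a or Slc25a20, and a drop in Plin2. Order Srebf1, Insig1 and Scd1 instead, because low insulin turns down the SREBP-1 pathway. Normalize to stable reference genes, take fasted minus fed ΔCt as ΔΔCt, and look for 2^(−ΔΔCt) below one for each gene across your animals. Not every lab sees the same pattern, so pilot it before committing all your RNA.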